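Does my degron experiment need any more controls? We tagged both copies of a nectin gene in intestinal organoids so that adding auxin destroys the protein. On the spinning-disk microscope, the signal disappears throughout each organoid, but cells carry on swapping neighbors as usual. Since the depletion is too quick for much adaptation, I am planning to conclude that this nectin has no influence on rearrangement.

You still need organoids in which only some cells respond. However fast it is, depletion everywhere may leave adhesion evenly matched, and exchanges can depend on differences between neighbors. Reaggregate marked degron cells with untagged cells, then add auxin. Tabulate the fraction of failed exchanges separately for depletion in the parting pair, the meeting pair and the encircling cells, noting how many are depleted. Combining positions can conceal an effect. Excess failures relative to both untagged neighborhoods and fully depleted organoids would indicate that an imposed imbalance disrupts rearrangement.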